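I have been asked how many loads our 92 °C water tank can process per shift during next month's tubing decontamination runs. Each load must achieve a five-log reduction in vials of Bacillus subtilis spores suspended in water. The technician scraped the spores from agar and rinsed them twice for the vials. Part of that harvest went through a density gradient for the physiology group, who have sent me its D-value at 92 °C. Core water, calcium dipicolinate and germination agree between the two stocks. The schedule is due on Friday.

The load count depends on the hold, and the D-value I have belongs to purified spores. Our vials contain lightly washed ones, which survive wet heat longer, particularly when grown on agar. The matching physiology does not reassure me, because those properties can stay constant while purification lowers resistance. I need a kill time for the vial stock itself.

There is no established conversion factor. Purely as arithmetic, if the true D-value were 25% higher, my five logs would become four. Here is what I will do.

1. I will record the vial stock's growth format, washes and any sonication or preheating, then inspect it microscopically for debris, clumps, vegetative cells and germinated spores.
2. I will pellet a suspension at an OD600 of 50 and estimate supernatant protein at 280 nm. Roughly 0.3–0.8 mg/mL suggests crude material, and below 0.01 suggests purified material. This describes the stock but cannot predict its survival.
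3. In case later runs use cleaner spores, I will split at least two independent harvests into rinsed and purified portions, matching counts, cold storage and preheating. The evidence covers few strains, so this also checks the effect in ours.
4. I will heat these and the vial stock in water at 92 °C, plate timed samples and plot log10(N/N0), the log of the surviving fraction. I will read the time at −5 directly, using D = −1/slope and time = 5D only if the line stays straight that far.
5. I will take the slowest relevant preparation and add the loaded tank's heating lag and a batch margin.
6. I will verify that hold at the coldest position with the same preparation, using enough spores to demonstrate five logs. Any change in cleanup will mean remeasuring.

Then I can divide the shift length by the full cycle time, including handling, and round down. Until then, Friday's schedule is provisional.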